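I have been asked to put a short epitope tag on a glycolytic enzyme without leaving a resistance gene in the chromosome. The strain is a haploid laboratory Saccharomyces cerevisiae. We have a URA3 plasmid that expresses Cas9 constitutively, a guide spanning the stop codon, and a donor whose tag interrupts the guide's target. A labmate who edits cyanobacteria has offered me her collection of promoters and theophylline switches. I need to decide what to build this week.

Do I need her parts? They matter in Synechocystis, where leaky Cas9 kills transformants and weak induction fails to edit roughly twenty chromosome copies. There I would pair strong Ptrc with tight riboswitch B. But my strain is haploid yeast, which has one copy to edit and readily repairs a break from a donor. Immediate cutting helps me by killing unedited cells. I will cotransform the existing plasmid and donor, select without uracil, confirm the tag by PCR and sequencing, and select for plasmid loss on 5-FOA.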